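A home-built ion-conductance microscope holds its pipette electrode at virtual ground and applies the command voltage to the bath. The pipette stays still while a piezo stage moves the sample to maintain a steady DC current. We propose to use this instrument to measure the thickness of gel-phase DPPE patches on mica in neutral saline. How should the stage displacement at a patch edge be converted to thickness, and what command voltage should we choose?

Only relative position and voltage matter. The pipette bias is V = −V_bath, and on crossing onto a patch the stage retreats by

D(V) = thickness + Δ(V),

where Δ is the standoff over lipid minus that over mica. Since these surfaces differ in charge, Δ varies with V, just as with a moving pipette.

The two-polarity mean equals the thickness only if Δ(−V) = −Δ(V). That condition fails, probably because standoff peaks near zero charge and declines on both sides. Expect a mean near 9 nm for roughly 5 nm of DPPE.

To check, command the bath to −100, +100 and −100 mV, allowing 2–5 minutes after each reversal, and look for an edge height that changes and returns. For an accurate thickness, measure between stacked DPPE layers, where Δ vanishes, or use atomic force microscopy in buffer at about 100 pN, compared with molecular height.

If a 1 nm error is tolerable, use a pipette of about 15 nm inner radius, a 99% setpoint and 150 mM NaCl. Set the bath to −100 mV, making the pipette +100 mV, and take D as the thickness.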